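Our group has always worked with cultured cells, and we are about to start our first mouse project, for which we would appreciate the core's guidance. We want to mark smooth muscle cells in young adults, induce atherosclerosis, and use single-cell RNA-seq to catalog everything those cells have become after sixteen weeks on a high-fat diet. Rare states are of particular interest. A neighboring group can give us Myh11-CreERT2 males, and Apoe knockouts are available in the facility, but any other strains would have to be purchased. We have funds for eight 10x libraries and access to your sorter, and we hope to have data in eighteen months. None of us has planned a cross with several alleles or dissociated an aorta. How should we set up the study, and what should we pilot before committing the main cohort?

Buy a bright Cre reporter that also recombines readily, such as Ai14, and build Myh11-CreERT2;Ai14/+;Apoe-null mice. Brightness alone doesn't predict how many cells get labeled, and an inefficient reporter can hide rare descendants. The original driver is Y-linked, so expect males only. Cross driver and reporter separately to Apoe knockouts, then combine them, allowing about nine months.

Give 1 mg tamoxifen daily for ten doses at six to eight weeks, rest two weeks, then start the diet. I'd use two libraries for baseline labeled cells, four for labeled cells at sixteen weeks, and two for unlabeled diseased cells. Pool three or four different mice per replicate, targeting 10,000 cells, and take the root, arch and brachiocephalic artery to enrich rare plaque states.

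While breeding, pilot these:

- Check labeling in sections, aiming for about 90% of medial cells, alongside oil controls.
- Practice dissociation on fat-fed Apoe knockouts, since plaques digest differently. Start with Liberase, elastase and DNase for about an hour at 37°C, adding actinomycin D to limit stress transcripts.
- Rehearse sorting with a 100 micron nozzle, aiming above 85% viability. Gate singlets strictly, because macrophage doublets mimic rare transitions.

Reserve extra mice to confirm rare states in sections. If breeding lags, AAV8-PCSK9 D377Y plus diet induces atherosclerosis without the Apoe crosses.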